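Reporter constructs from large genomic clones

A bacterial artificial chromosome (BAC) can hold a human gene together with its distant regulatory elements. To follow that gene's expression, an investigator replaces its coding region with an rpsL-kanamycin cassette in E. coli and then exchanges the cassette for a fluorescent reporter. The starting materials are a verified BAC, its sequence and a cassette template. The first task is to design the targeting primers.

Decide which way the cassette will point before ordering anything. Copying the gene's direction seems harmless because the cassette has its own promoter and is later removed. However, the intermediate must propagate in E. coli, and its stability can depend on orientation.

At human transthyretin, point the cassette against the gene, since the same direction can leave no stable clones. The cause is unknown and the evidence covers one locus, so build both orientations wherever there is no precedent.

Let U be the 50 sense-strand bases before the start codon and D the 50 after the stop codon. Read the cassette from promoter to kanamycin end. For opposite insertion, the primers run 5′ to 3′ as follows:

- Forward is U plus the reverse complement of the cassette's last 24 bases.
- Reverse is the reverse complement of D plus the cassette's first 24 bases.

Swap the cassette-binding segments for same-direction insertion. Check both junctions, retransform, and keep whichever version retains its digest pattern and streptomycin sensitivity after regrowth. The reporter itself always follows the gene's direction.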